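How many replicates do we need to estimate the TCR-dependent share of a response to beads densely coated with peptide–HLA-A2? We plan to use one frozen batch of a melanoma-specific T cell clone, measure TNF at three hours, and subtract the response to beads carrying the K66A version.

Donor variation is the usual worry, but a single batch of one clone removes it. I would look instead at your zero, which is a disabled reagent of unmeasured activity. Things nominally switched off often work a little, and responsive cells amplify that little. In plant cells, an uninduced hormone-synthesis gene can leak enough to promote growth, hiding its benefit when that culture is the baseline.

I suspect that crowded K66A complexes could similarly stimulate your clone. Subtraction would then understate TCR dependence, however many replicates you ran.

In cell-surface single-chain trimers, K66A can leave hepatitis B-specific CTL active and can reduce another trimer's display despite its tether. V152E silences those CTL and an unrelated TCR. Neither is established for your beads, so pilot both at your highest coating density, matched to wild type. Accept a mutant only if CD107a, IFN-γ and TNF match HLA-free beads, and calculate replicates from the variance with that control.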